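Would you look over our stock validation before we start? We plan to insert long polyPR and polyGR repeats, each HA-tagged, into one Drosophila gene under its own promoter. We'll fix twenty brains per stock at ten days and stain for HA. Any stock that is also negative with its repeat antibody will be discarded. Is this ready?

The part I'd examine is the backup test, which uses the same kind of preparation as the first. A protein that is scarce or hidden in that preparation can be missed by both, so their agreement feels stronger than it is. Reconstructions of ancestral proteins have this trouble, because alternatives built from one thinly sampled alignment can all misdate the same mutation.

Your equivalent of that alignment is the fixed brain, where either antibody needs enough accessible epitope. In knock-in mice, long polyPR can be missed by both while identically tagged polyGR stains clearly. Conformation is one possible explanation, and lower abundance is another. I can only suspect this in flies, but your rule could eliminate working polyPR stocks. The nuclear staining of short, overexpressed polyPR doesn't exclude that.

Add two measurements before discarding anything. Compare transcripts by quantitative RT-PCR on sequence shared by the stocks, with one primer in the tag. Then extract unfixed heads in RIPA with 2% SDS, sonicate, clear, and run a polyPR sandwich immunoassay against wild-type and polyGR extracts. Keep any positive stock, however its brains look. If the lysate is negative too, check assay sensitivity and repeat integrity.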